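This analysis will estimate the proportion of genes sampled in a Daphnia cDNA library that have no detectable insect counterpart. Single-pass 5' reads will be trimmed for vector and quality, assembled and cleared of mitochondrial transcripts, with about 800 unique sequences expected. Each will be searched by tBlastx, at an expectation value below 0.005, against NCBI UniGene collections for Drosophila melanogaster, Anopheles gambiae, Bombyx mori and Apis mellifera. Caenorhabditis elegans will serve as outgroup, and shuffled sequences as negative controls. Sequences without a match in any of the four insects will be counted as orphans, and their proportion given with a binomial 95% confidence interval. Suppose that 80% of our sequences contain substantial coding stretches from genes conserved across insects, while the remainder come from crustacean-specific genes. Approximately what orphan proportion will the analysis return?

A sequence will be scored as an orphan either because insects lack the gene or because the search misses it. Misses would be common if reads held mostly untranslated sequence, but here the conserved 80% contain substantial coding stretches, which translated searches detect readily. Individual UniGene collections are incomplete, yet one match in any of four insects is enough, and Drosophila is well covered, so few conserved genes should escape.

Chance matches push the other way. Four searches at an expectation value of 0.005 give a nominal false-match probability of about 2% per sequence, which would remove roughly three of the 160 crustacean-specific sequences. That is less than half a percentage point of the total, and the shuffled controls will give a check on it. Matches to C. elegans do not affect the count.

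The analysis should therefore return an orphan proportion of about 20%, or roughly 160 of 800 sequences, with a 95% confidence interval of approximately 17% to 23%.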